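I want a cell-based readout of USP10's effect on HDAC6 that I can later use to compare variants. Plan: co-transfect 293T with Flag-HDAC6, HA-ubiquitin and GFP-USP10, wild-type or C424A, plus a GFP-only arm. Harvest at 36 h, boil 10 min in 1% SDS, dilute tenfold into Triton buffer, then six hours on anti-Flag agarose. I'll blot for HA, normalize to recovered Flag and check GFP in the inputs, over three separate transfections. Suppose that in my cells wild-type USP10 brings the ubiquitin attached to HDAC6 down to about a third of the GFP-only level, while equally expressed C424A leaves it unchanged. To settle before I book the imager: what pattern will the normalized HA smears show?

The HA signal will track ubiquitin attached to HDAC6 provided that other ubiquitin is excluded from the beads and the conjugates survive handling. The first condition matters because HDAC6 binds ubiquitin through its zinc finger and associates with ubiquitinated proteins, which could add a background that hides the decrease. Boiling in 1% SDS disrupts those associations. Substantial rebinding would require the finger to refold and recapture ubiquitin in a diluted, detergent-rich lysate, and it mainly recognizes free ubiquitin C-termini, which anchored chains lack. Any contribution should be small. Tenfold dilution into Triton also sequesters enough SDS for anti-Flag capture, and dividing by recovered Flag corrects moderate differences in yield.

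Loss of ubiquitin during the six-hour incubation could exaggerate the wild-type effect if USP10 remained active. Ten minutes of boiling in SDS should inactivate both USP10 and endogenous deubiquitinases, however, so the pattern is effectively fixed at lysis.

Another possibility is that an enzyme associated with USP10 removes the ubiquitin in the cells. The inactive C424A mutant argues against simple recruitment of such an enzyme, although an indirect route requiring USP10 catalysis remains possible. That limits a claim of direct cleavage, but it changes neither the amount of ubiquitin on HDAC6 nor the usefulness of comparing variants by their cellular effect.

The normalized smears should therefore follow the supposed biology. With GFP alone set to 1, wild-type USP10 should give about 0.3–0.4 and C424A about 1. Each smear will extend upward from just above Flag-HDAC6, which runs at roughly 130–160 kDa, with the wild-type lane clearly fainter and the other two alike. Quantifying that same region in every lane, using unsaturated HA and Flag exposures, should recover the roughly threefold difference. The plan is suitable as it stands.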